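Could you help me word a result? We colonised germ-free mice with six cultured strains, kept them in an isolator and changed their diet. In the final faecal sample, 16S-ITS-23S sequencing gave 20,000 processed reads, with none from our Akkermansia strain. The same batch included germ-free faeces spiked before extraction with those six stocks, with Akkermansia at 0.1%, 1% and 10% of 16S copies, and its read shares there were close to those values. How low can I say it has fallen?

You can use the ordinary sampling limit, which comes to about 0.015%.

That calculation fails when a strain's relative recovery, r, is unknown, because the real bound is 3/(N × r). Long amplicons can return nothing for a genus making up a tenth of a community while detecting it elsewhere, so depth and other positive samples would not be enough.

Your spiked faeces, however, measure r. They contain the only Akkermansia strain these mice received, in the same material and among the same competitors, and they went through the entire workflow. Recovery was about one, even at low abundance.

Go ahead as follows.

1. Take N as the 20,000 reads remaining after processing.
2. Calculate 3/20,000, or 0.015%.
3. Write: "Akkermansia was not detected (approximate 95% upper limit, 0.015% of 16S copies). Recovery of this strain was verified in spiked faeces."

You need no second assay for that statement. Experience with recovery varies between labs, so keep those controls in future runs and recheck them whenever the strains, kit or pipeline change.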